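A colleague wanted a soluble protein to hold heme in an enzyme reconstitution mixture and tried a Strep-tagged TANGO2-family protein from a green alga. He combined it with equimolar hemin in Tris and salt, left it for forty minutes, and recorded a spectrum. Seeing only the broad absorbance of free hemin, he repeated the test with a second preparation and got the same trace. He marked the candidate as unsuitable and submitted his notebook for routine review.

The rejection is premature, because both attempts used a brief incubation without reductant. Hemin is ferric, and a TANGO2-family protein can take more than four hours to produce a Soret peak with it. DTT can both shorten the wait and increase the peak. For now, the notebook should say that no peak appeared in forty minutes and that slow or reductant-dependent binding is untested.

He should repeat the work as follows, giving priority to the paired time course.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl.
2. Split it, add 5 mM fresh DTT to one portion, and give both 10 µM hemin from a fresh DMSO stock.
3. Start protein-only and hemin-only controls for each condition simultaneously, since DTT and air can change heme without any protein.
4. Leave all tubes in the dark at 20 °C. Scan 300–600 nm at once, after 30 minutes, and hourly until six hours have passed.
5. Subtract both buffer-corrected controls and find when any peak near 412 nm stops growing.
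6. Use that time and the better condition for separate tubes spanning 0–30 µM hemin. Saturation around 10 µM suggests 1:1 binding.
7. Estimate an apparent Kd from ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), with total protein P, total heme H, and S = P + H + Kd.
8. Compare a nonbinding protein treated identically, and seek confirmation by tryptophan quenching corrected for heme absorbance.

The algal protein may keep a different schedule, as the timing evidence is mostly from one bacterial relative. Improvement with DTT would not prove a preference for ferrous heme, because DTT might also reduce cysteines or coordinate iron. If DTT fails, or his reconstitution depends on oxidation state, he should try sodium dithionite anaerobically.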